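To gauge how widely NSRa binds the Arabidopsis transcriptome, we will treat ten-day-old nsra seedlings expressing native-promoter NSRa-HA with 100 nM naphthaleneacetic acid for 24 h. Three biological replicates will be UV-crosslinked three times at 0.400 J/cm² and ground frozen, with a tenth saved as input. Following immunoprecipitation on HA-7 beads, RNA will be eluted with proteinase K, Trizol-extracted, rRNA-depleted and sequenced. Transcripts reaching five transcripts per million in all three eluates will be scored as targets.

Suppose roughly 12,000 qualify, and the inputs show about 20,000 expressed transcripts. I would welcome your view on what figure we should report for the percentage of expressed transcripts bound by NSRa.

No percentage bound can be reported from this design. The ratio of 12,000 to 20,000 gives 60%, but that describes only the transcripts detected above threshold in the eluates.

Beads and antibody always retain some RNA, roughly in proportion to its abundance. Because transcripts per million is a relative measure, even an eluate containing only background would resemble the input and could put many thousands of transcripts above five. Requiring all three replicates does not help, since abundant RNAs stick reproducibly, and UV crosslinking does not prevent carryover. Background could therefore account for most of the list.

Add three matched immunoprecipitations from seedlings lacking the HA tag, with identical auxin treatment and crosslinking. Score targets by significant enrichment over both that control and the input, using a preset fold change and false discovery rate. Spike-ins added to the eluates would help compare recovery if binding is very widespread. Comparing your existing eluates with their inputs gives a provisional list, but the reported percentage should await the untagged control.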